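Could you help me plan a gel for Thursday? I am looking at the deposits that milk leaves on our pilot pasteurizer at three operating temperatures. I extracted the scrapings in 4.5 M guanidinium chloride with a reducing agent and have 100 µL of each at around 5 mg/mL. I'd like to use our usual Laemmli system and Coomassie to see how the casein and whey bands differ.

Your solvent will precipitate SDS and clog the wells during a normal run, but you should get bands without removing it beforehand. Put 50 µL of water into each extract so they all reach 3 M. Mix aliquots 4:1 with 5× sample buffer, boil, and load. Use 80 V until white material has appeared and the dye has penetrated the stacking gel, which lets protein get inside first. Then unplug, flush out the wells, swap in fresh running buffer, and carry on. Evidence is scant, so check milk protein standards with and without guanidinium too.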